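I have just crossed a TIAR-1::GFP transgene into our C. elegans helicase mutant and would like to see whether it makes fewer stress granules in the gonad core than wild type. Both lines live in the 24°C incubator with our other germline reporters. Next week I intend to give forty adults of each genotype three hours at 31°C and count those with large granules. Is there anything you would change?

Yes, raise both lines at 20°C from hatching. Growth at 24°C nearly eliminates large core granules even in wild type, leaving almost no response for your mutation to reduce. Oocyte granules and heat-shock reporters still respond, so neither would alert you. A short stay at 20°C beforehand may not undo the effect. If the transgene silences in cooler culture, use a TIAR-1 knock-in or CGH-1 staining. This advice rests on limited evidence, so confirm that most heated wild-type animals now show large core granules before judging the mutant.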